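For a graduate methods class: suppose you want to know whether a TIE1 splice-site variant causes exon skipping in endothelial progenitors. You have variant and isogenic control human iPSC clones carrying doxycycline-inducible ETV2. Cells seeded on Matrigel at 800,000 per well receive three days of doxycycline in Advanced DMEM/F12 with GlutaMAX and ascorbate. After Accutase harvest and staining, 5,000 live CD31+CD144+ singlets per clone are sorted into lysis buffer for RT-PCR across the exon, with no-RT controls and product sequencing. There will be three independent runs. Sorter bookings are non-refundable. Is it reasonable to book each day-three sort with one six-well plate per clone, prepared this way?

A booking is wasted if the plate cannot supply 5,000 suitable cells on the day, so the starting point is the margin. Six wells at 800,000 cells each contain 4.8 million cells per clone, making the target about 0.1% of the input. Even with no proliferation, only a quarter surviving, 10% becoming double positive and half of those lost in staining and sorting, the yield would be 60,000 cells, twelve times the requirement.

Differentiation would therefore have to fail almost completely. The medium contains no added VEGF and there is no mesoderm induction step, which would be serious in a protocol driven by growth factors. Forced ETV2, however, directly activates endothelial genes, including those for CD31 and CD144, and can convert iPSCs within a few days. Advanced DMEM/F12 supplies insulin, transferrin and albumin to support this short culture. The density, roughly 80,000 cells per square centimetre, is also reasonable. Partial transgene silencing or a moderate effect of the variant on differentiation would fall within the margin, and Accutase generally preserves enough of both markers for sorting.

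The next issue is whether the sorted cells provide enough template. At roughly 5 to 10 pg each, they contain 25 to 50 ng of RNA, ample for RT-PCR of an endothelial transcript such as TIE1, itself induced by ETV2. Sorting adds only about 5 to 20 µL of fluid, easily accommodated by a normal lysis volume. Nonsense-mediated decay could deplete a frameshifted product and understate the skipped fraction, but it is rarely complete and has no bearing on the number of plates. The isogenic comparison, no-RT controls and sequencing address background skipping, genomic DNA and misidentified bands.

The risk of losing a booking for lack of cells is low, and it is reasonable to book each day-three sort with one plate per clone as planned.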